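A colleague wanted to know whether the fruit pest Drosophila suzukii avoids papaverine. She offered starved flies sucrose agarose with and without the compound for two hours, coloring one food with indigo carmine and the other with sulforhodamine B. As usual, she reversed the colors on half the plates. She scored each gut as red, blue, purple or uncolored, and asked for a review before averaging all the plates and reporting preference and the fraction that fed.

The two sets of plates should not be averaged. Papaverine can make indigo carmine less visible over time. Where papaverine was blue, a fly that ate only that food may look unfed, and one that ate both may look red. This exaggerates avoidance and understates feeding. Averaging with the other plates still leaves half the error.

She should use only plates with papaverine in red. Counting uncolored flies as blue will not rescue the rest, because mixed feeders may be hidden among the red ones.

Every new test plate should have 0.5 mg/mL sulforhodamine B in the papaverine food and 0.25 mg/mL indigo carmine in plain sucrose, with positions alternated. Separate plates offering red against blue sucrose will measure dye preference. Her index is (red − blue)/(red + blue + purple), with negative values meaning avoidance. Participation is colored flies divided by all flies and should reach 50% per plate.

The fading has only been described qualitatively. She can check it by comparing blue food with and without papaverine, fresh and after her full storage and feeding time.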